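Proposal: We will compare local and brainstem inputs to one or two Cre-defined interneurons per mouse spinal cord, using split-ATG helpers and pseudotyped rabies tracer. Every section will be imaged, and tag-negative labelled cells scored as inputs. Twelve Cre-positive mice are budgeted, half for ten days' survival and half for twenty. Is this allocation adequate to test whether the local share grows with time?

Review: Missing rare cells between sections would be the obvious concern, but complete imaging answers it.

The allocation does, though, presume that a disabled component stays entirely inert. Such components often keep slight activity, which a responsive readout enlarges. A plant receptor engineered for a new chemical, for example, still reacts weakly to high doses of its old hormone, probably through leftover affinity.

In hippocampus, split-ATG helpers probably leak enough TVA receptor without Cre to admit pseudotyped tracer. The resulting untagged cells stay local and can rival one starter's inputs. I suspect the same in cord. Because labelling accumulates, growing background could pass for a growing local share, and more Cre-positive replicates would not expose it.

Please budget several no-Cre mice at each survival time, matched for batches, doses, coordinates and sampling. Ten-day controls cannot correct twenty-day animals. Check that control brainstems are unlabelled. At each time, calculate (mean local count − mean control count)/mean brainstem count, bootstrapping both experimental and control animals. Then repeat with that time's highest control count, and claim an increase only if it persists.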